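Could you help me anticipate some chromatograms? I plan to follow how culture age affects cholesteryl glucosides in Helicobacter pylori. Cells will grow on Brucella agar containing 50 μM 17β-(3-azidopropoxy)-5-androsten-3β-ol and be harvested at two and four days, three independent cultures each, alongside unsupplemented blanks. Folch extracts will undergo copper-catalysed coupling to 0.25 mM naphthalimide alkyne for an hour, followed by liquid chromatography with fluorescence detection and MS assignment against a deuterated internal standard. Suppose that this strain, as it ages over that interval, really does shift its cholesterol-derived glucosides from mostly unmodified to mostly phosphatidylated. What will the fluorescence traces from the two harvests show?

The altered side chain could bias how the enzymes handle your analogue. However, glucosylation occurs at the intact 3β-hydroxyl and phosphatidylation on the sugar, both far from the azide. Hiding a majority shift would take a severalfold bias against phosphatidylation, whereas lower overall incorporation seems more likely.

Supply also matters. A 20 ml plate holds 1 µmol of analogue, against roughly tens of nanomoles of cellular glucosides, so exhaustion is unlikely. Any serum cholesterol will dilute the label across all classes. A 200 µl coupling contains 50 nmol of alkyne, which a heavy extract could consume, but that would compress total signal much more than it would alter proportions. Checking that half the extract gives half the signal covers this.

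The traces should therefore show the shift. At two days, the labelled unmodified glucoside should dominate, eluting relatively early on reversed phase. At four days, its share should fall and a cluster of phosphatidyl glucosides, generally later and split by fatty acid composition, should hold most of the glucoside fluorescence. Sum those areas, since each peak may be modest. Acyl glucosides and free analogue may also appear, while the blanks should show only reagent and background peaks.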